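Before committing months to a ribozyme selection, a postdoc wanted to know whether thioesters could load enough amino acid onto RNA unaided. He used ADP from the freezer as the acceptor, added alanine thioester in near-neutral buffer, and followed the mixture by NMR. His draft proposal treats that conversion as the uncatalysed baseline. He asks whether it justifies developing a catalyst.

A decision based on ADP would probably set the baseline too low and exaggerate the need for a catalyst. Nucleoside 5′-mono-, di- and triphosphates are all sluggish acceptors, apparently because their additional charge raises the diol's pKa. An RNA terminus bears a phosphodiester, whose reactivity is close to that of unphosphorylated adenosine.

He should remeasure with 20 mM adenosine and 200 mM thioester in 0.5–1 M MES at pH 6.5, allowing a day or more at room temperature. Very little acyl group ends up on the exposed 5′-hydroxyl. The combined H1′ area of the 2′-, 3′- and bis-esters, over that of every adenosine species, should be roughly 20–25%.

This pattern has not been uniform across laboratories, so parallel ADP and AMP tubes are worth including. The proposal's final baseline should come from labelled RNA annealed to its complement and examined on a cold denaturing gel near pH 5. Pairing keeps internal hydroxyls from inflating the figure. He can then judge whether unaided loading is sufficient.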